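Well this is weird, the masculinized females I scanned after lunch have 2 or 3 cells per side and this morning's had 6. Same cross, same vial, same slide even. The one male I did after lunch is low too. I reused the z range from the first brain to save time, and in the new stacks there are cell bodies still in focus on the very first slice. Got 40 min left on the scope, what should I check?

Your reused z range is probably cutting off cells, since brains sit at different heights even on one slide. Cell bodies on the first slice and the low male both fit.

- Go back to that male and focus beyond the old first slice. Finding more cells confirms it.
- Reset both limits for each brain, with 5 to 10 µm of margin, keeping laser, gain and step size unchanged.
- Rescan the females first, then the male. If time is tight, cover only the cluster's full depth.

If no extra cells appear, check a morning brain. If that now looks dim too, check the immersion medium and settings.

Don't count the truncated stacks, and check both ends of the morning ones later. Unfinished brains will keep in the dark at 4°C.

If only females stay low in full stacks, check later whether your cross yields both fru^M/fru^4-40 and fru^M/+ daughters, since the latter can be incompletely masculinized, at least in Tk-GAL4 neurons.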